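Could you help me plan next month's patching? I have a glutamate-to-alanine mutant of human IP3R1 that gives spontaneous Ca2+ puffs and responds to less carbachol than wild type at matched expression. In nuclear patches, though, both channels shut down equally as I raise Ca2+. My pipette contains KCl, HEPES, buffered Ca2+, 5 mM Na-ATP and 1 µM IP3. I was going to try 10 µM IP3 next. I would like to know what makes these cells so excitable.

Your pipette holds 5 mM ATP and no magnesium, which puts free ATP about thirty times above the receptor's EC50 of roughly 150 µM. That is far more than your cells contain, and it can completely conceal weakened Ca2+ inhibition. Adding IP3 will not uncover it, so spend the month this way.

First, record both genotypes with 100 µM Na-ATP, keeping 1 µM IP3 and omitting Mg2+. Use a suitable chelator, then recalculate and measure free Ca2+, because you are removing much of the buffering that ATP supplied.

Next, cover 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. Expect a similar peak height at higher Ca2+. Put most patches where wild type declines, going higher if needed. A mutant that activates normally but stays more active there has impaired inhibition.

Finally, run the same points at 5 mM ATP, confirm any separation at 10 µM IP3, and check that the mutant stays closed without IP3. The evidence for masking comes from just one site, so your two ATP conditions will test whether it applies to yours.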